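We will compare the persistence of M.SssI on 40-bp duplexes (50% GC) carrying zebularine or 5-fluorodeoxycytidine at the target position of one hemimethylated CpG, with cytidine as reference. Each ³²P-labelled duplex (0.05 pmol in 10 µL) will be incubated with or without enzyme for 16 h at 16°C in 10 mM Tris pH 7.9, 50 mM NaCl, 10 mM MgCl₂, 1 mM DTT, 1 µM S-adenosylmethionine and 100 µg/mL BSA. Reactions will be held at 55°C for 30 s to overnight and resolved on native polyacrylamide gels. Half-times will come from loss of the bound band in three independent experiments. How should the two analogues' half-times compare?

I start with the chemistry. The catalytic cysteine of M.SssI attacks C6 of either analogue. With 5-fluorodeoxycytidine, methyl transfer follows, but the fluorine at C5 cannot be removed as a proton would be, so the enzyme stays attached. Zebularine forms a tight covalent adduct but is poorly methylated, so the addition can reverse.

Could 55°C melt the duplex, making me mistake strand separation for release? Its melting temperature would have to lie within a few degrees of that. For 40 bp at 50% GC in 50 mM NaCl and 10 mM MgCl₂, I roughly estimate 70 to 75°C, even at 5 nM. One zebularine might cost a few degrees, leaving ample margin, and the enzyme-free lanes would reveal single strands.

I also wonder whether 1 µM S-adenosylmethionine is enough to lock the fluorinated complex. It is in 200-fold excess over DNA, and decay at 16°C should leave plenty during the 16 hours.

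I therefore expect 5-fluorodeoxycytidine to give a much longer half-time than zebularine. The zebularine band should decay measurably, although more slowly than any cytidine complex. Much of the fluorinated complex may survive overnight, in which case I would report its half-time as a lower bound.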